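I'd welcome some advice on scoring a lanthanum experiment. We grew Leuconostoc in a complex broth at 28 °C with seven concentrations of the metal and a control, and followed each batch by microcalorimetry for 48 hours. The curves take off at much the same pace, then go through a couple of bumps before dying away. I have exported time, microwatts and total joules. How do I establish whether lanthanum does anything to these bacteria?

Start with the bumps, because matching takeoffs cannot clear lanthanum. It may act on a later metabolic phase, or move maximal rate and nutrient affinity in directions that cancel.

1. Graph power P against your running joule total H.
2. Mark off a segment for each bump, leaving H cumulative.
3. Fit P = r0·H·(H0 − H)/(H0 − H + Hf) to each, with H0 as its extrapolated endpoint.
4. Follow r0, the maximal rate, and Hf, which rises as apparent affinity falls, across doses.

A reproducible departure from the control in either parameter, in any phase, counts as an effect.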